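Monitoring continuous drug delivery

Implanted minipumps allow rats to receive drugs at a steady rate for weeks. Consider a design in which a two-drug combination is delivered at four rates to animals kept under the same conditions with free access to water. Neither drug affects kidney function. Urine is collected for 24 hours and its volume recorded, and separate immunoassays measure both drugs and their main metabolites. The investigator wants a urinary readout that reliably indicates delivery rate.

A full day's urine from uniformly kept animals has probably had much of its variation in dilution averaged away. Differences in metabolism and assay recovery persist, and the measured volume is itself imperfect because collection is incomplete. In addition, the concentration of a lipophilic compound may be almost independent of urine flow.

For these reasons, the natural step of expressing results as amount per day can degrade the dose relationship for the majority of analytes. Polar metabolites are the likeliest to benefit, yet their R² may rise by only a few hundredths, or fall. A mediocre fit is no proof that dilution is responsible.

Treat concentration as the working measure, and assess each analyte in six steps.

1. Establish whether urine volume depends on delivery rate. If so, conversion reshapes the dose response as well as its scatter.
2. Obtain amount by multiplying concentration by volume. Where doses are per kilogram and weights vary, also divide amount by body weight.
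3. Using detected results, subtract group means from log concentration and log volume to obtain c and v. The residual variance of log amount equals Var(c) + Var(v) + 2Cov(c,v), so conversion adds variance that a negative covariance must outweigh.
4. Estimate the slope of c on v. It is zero under flow independence and −1 under pure dilution. Log-scale scatter shrinks only when it lies below −0.5.
5. Regress each measure on dose using identical animals. Resample animals with replacement within groups to form an interval for the R² difference. Retain concentration unless amount is convincingly better.
6. Examine rank correlation and the separation of successive groups. Overlap at the highest rates may indicate a flattening response.

The expected sizes rest on narrow evidence from repeatedly dosed female rats, which makes these checks necessary in a new design. They should not be applied to spot urine, people with varying hydration or altered renal function. Mass balance always requires amounts.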